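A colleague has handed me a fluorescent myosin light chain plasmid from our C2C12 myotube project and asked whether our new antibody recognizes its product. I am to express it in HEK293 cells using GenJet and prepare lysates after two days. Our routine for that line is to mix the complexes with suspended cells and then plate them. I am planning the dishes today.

Seeing GenJet next to a muscle protein makes me pause over the suspension step. It causes trouble when C2C12 cells must go on to form myotubes, because they then differentiate badly and express little. Those cultures need transfecting as a nearly confluent, attached layer. Here, though, only the plasmid comes from the muscle project. My hosts are HEK293 cells, which just have to settle and make protein. I'll use our normal suspension routine, include an empty-vector dish, and confirm fluorescence before probing both lysates with the antibody.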